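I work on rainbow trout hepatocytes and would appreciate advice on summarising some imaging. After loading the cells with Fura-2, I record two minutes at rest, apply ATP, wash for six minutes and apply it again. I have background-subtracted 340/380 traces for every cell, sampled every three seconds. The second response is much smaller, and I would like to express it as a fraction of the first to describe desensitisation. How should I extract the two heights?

Your small, late response is especially vulnerable to drift. Fura-2's two signals can fade unequally, moving the ratio without any change in calcium. Measured against the initial baseline, a sinking ratio would exaggerate desensitisation and a climbing one would conceal it.

Average the cells in each field and fit D(t) = a·exp(−bt) to the two minutes before the first application, with b unrestricted in sign. Use neither the wash nor the tail of the recording, since calcium may not have returned to rest. Continue the curve through both responses and multiply every cell's trace by D(0)/D(t).

Next, subtract each cell's corrected resting mean, calculated without points beyond two standard deviations. Read both peaks and divide the second by the first. If calcium is still raised before the second application, also report the rise from that level.

You are extrapolating a long way, so check that nonresponding cells come out flat and see how the fraction changes across the uncertainty in b. If it changes substantially, or the resting cells were oscillating, record longer, quieter baselines.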